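A working promoter site can look dead in the wrong cell line

Mutating an activating site can cut reporter activity about fourfold in one cell line and do little or nothing in another. This happens at a C/EBPβ site in the control regions of HPV18 and HPV33: the mutation lowers activity about fourfold in HeLa but has little or no effect in C33A. If you pick one convenient line and assume a typical effect size, you can spend your replicates on an effect that those cells barely show, then dismiss a working site. Be alert whenever you compare wild-type and binding-site mutant reporters in a single line chosen for habit or easy transfection.

The usual reassurances do not protect you. Overexpressing LAP, an activating form of C/EBPβ, stimulates the HPV33 promoter even in C33A, so a response to the overexpressed factor does not show that a line will reveal the site. Mutating a repressive site in the HPV33 control region still raises activity in C33A, so detecting one site's effect does not qualify the line for another.

A possible explanation is that C33A has little or no BRM and BRG1, the SWI/SNF chromatin-remodelling enzymes that help C/EBPβ activate transcription. Alternatively, the cells may simply have too little of the activator that occupies the site.

The remedy is to run the wild-type and mutant reporters in a responsive line, such as HeLa for these sites, alongside your intended line. Add primary keratinocytes if you can. Compare mutant with wild type within each cell type, and do this before you estimate an effect size or set the number of replicates.

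Results differ between labs, so check this in your own cultures with about three independent side-by-side transfections. Include a known activating-site mutant and its wild-type partner as a positive control, if you have them.

The pattern is known for one equivalently placed activating site in each of the two virus types, in transient reporter assays. Other sites, virus types, factors and intact genomes may behave differently, so neither assume the same effect sizes nor treat a single line as safe. For those, compare your intended line with a second cell type, preferably one in which mutating a known activating site for the same factor lowers activity.

If the mutation lowers activity in your intended cells, keep them and plan around the effect you see there. If it lowers activity only in the comparison cells, measure the site in those and report its function as dependent on cell type.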